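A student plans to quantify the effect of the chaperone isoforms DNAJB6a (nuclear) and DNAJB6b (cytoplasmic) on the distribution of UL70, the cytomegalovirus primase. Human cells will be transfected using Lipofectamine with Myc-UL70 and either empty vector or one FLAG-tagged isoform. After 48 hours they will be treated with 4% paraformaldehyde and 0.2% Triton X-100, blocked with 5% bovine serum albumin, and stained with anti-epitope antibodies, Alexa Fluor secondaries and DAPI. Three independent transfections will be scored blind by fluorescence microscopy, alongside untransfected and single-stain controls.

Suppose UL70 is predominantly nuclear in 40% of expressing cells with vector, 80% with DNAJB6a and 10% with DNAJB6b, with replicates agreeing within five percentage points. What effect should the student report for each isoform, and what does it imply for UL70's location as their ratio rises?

All three proteins are detected through epitope tags, and a tag can interfere with a binding surface or a nuclear localisation signal. To explain these results, however, the tags would have to create opposite effects for the two isoforms. Myc and FLAG are only about ten and eight residues long. The same Myc-UL70 is present in every condition, so any effect of its tag is already in the vector baseline, and both isoforms carry the same FLAG. UL70 also moves towards the compartment that each isoform normally occupies, as expected from their own targeting sequences. The tags are therefore an implausible explanation, and the comparison can be read directly.

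The student should report that DNAJB6a raises the proportion of expressing cells with predominantly nuclear UL70 from 40% to 80%, an increase of 40 percentage points, or a doubling. DNAJB6b lowers it from 40% to 10%, a decrease of 30 points, to a quarter of the control value. Both changes far exceed the five-point spread between replicates. These figures describe proportions of cells, rather than the fraction of UL70 protein in each nucleus, and should be shown with the values from all three transfections.

DNAJB6a thus favours nuclear accumulation of UL70, whereas DNAJB6b favours its cytoplasmic localisation. As the ratio of DNAJB6a to DNAJB6b rises, UL70 is expected to shift towards the nucleus, where viral DNA replication takes place.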